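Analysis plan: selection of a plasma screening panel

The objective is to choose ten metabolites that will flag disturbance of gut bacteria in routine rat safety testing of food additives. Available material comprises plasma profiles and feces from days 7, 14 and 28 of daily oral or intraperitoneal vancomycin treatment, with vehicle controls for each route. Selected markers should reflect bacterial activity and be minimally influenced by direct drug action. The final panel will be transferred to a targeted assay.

A panel that excluded everything altered by injection could lose its best markers, because intraperitoneal vancomycin can also lower secondary bile acids and hippurate.

Before filtering, we will cluster drug-versus-vehicle t-values and, since intestinal delivery remains unproven, measure fecal drug and microbiota for both routes. If injection resembles oral treatment, with several secondary bile acids persistently reduced, responding to injection will not disqualify a candidate. Taurine-conjugated primary bile acids will be considered as more selective indicators that may miss some disturbances. Hippurate will serve only as supporting evidence, alongside kidney injury markers.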